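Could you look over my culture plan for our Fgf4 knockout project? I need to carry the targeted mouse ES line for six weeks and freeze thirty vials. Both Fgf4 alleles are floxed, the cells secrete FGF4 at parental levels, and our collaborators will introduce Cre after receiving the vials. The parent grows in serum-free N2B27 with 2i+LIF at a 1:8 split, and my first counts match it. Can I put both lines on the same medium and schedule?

Yes, use the parental routine. Severe slowing during long-term serum-free 2i+LIF culture is a concern for cells that lack Fgf4, which is why those are maintained with 10% fetal bovine serum. Your cells have not seen Cre and still make normal amounts of FGF4, so that concern does not apply to this expansion.

Keep both lines in serum-free 2i+LIF, split them 1:8 on the same days, and count at each passage as usual. Use your latest counts to size the final expansion, then freeze the thirty vials from actively growing cultures.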